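To learn how much RNA an enzyme has cut, we can compare fluorescent bands on a gel. A quenched, uncut probe is faint in solution, so we multiply its signal accordingly. But electrophoresis probably damages the quencher. The band is already bright, and we count too much uncut material.

To learn how much chemical a mouse absorbs, we total the recovered radiolabel. Experience with rats says breath can be ignored. Mice, for unknown reasons, can exhale a good deal, and our total falls short. Twice we have made the new case imitate the old.

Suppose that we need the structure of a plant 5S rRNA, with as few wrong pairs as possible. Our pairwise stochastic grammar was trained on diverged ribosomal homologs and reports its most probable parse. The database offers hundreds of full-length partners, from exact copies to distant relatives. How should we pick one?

Our choice decides whether the rule stays among cases like those that shaped it. Outside them, it keeps its old expectations. An exact copy is our gel, or our mouse. The grammar has probably learned that what stays unchanged is paired, and in a copy everything stays unchanged. We would draw pairs across real loops.

So the best database hit can be worse than no partner. Evidence from a single grammar says to expect unchanged sensitivity, with the percentage of predicted pairs that are correct down about seven points. Filter the candidates to 55–80% identity and pick from those. If none survives, use the single-sequence grammar.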